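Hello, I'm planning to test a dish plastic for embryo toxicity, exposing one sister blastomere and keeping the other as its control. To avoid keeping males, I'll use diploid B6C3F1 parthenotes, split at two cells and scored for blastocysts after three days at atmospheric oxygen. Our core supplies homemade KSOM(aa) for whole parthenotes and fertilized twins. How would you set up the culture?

Your assay joins two established methods, and the joined version needs its own baseline. Conditions that serve each method can fall short when the two are used together, leaving even untreated samples unable to perform.

For you, that would mean control sisters arresting, with little room to detect any harm from the plastic. Split parthenotes can largely fail in KSOM(aa), despite its adequacy for both of the core's uses. This is unexplained and known from just one laboratory, but neither use predicts your yield.

Buy a single-step human IVF medium, starting with SAGE 1-Step. Before introducing the plastic, compare it with G-TL on about 25 unexposed split parthenotes each, from the same activations, using 75 µL per cell for 72 hours. Choose the medium in which both sisters most reliably become blastocysts, and only then calculate how many pairs the toxicity test needs.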